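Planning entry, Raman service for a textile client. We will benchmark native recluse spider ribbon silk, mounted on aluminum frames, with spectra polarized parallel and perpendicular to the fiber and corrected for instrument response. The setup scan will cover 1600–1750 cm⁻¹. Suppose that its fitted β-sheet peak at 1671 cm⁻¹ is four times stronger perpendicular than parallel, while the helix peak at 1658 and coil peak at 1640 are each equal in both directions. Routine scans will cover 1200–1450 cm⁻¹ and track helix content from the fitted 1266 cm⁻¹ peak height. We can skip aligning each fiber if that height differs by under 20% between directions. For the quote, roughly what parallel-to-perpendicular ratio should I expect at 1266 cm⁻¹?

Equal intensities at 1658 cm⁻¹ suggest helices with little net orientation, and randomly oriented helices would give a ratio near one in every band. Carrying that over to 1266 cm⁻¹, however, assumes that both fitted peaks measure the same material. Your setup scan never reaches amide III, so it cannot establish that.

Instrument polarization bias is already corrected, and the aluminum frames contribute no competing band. Each peptide group scatters most strongly in amide I when the light is polarized roughly along its carbonyl, and the fitted peak adds up all those contributions. Could ordered helices add up to no preference? An α-helix lying along the fiber favors parallel light, whereas a 3₁-helix lying the same way points its carbonyls outward and favors perpendicular. Both fall near 1658 cm⁻¹, so they can cancel. Your strongly aligned sheets make order elsewhere in the chains plausible, and amide III weights the two helix types differently, so it could remain polarized.

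Your scan cannot distinguish that mixture from random helices, or say which direction would win. That part is known only from limited experimental evidence on this silk, where the helical 1266 cm⁻¹ peak tends to be about twice as high in parallel. Cancellation is the likely explanation rather than a proven one.

Expect a ratio of roughly two and include alignment in the quote, because otherwise fiber angle risks being read as a change in helix content. Confirm it by extending the setup scan down to 1200 cm⁻¹ in both directions.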